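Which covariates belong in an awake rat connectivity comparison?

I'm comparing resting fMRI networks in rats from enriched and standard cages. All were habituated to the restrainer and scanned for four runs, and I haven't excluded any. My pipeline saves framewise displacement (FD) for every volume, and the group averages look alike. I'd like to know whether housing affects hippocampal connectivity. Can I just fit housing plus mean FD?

Fit that for comparison, but similar averages can conceal brief struggles in one group and sustained quivering in the other. You need covariates that tell those apart.

Summarize each trace by its mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and the three Hurst outputs of wfbmesti. From a maximal overlap wavelet decomposition, add the share of variance within 0.01–0.08 Hz and the log of variance above 0.08 Hz over variance within 0.005–0.01 Hz. Average per rat, z-score across rats, and put roughly five principal components into your model. Test housing against those and the individual features.

Then find out whether it worked. With the components regressed out, can the features still predict connectivity in a partial least squares permutation test? If so, include more until they can't. This recipe comes from human scans, so also confirm that loadings agree between halves of your sample.

Show both fits. Remember that adjustment can take real housing effects with it, and that respiration or global signal could explain whatever survives.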